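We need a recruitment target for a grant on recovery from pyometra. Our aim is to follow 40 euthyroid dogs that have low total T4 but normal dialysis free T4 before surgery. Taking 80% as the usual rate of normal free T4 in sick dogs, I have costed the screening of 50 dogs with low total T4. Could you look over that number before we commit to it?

Low free T4 is concentrated among dogs with low total T4, so a rate drawn from all sick dogs overstates the yield in that subgroup. Yours could be anywhere from about 40% to nearly 100%. You might therefore need to screen a little over 40 dogs or about 100.

Narrow this by asking your laboratory for its normal proportion, p, in comparably ill euthyroid dogs with low total T4. Then screen 40/p dogs, plus a margin for chance and losses. If it offers only overall fractions with low free T4 (f) and low total T4 (t), use p = 1 − f/t, assuming that high results are rare and free T4 is low only when total T4 is. Hypothetical fractions of 0.15 and 0.30 give p = 0.5, or 80 dogs.

Published evidence is sparse and conflicts for unresolved reasons. Without local figures, cost for 100 and review the yield after a pilot. Fix the laboratory, kit and handling, since changing conditions can alter the yield substantially.

Also fund retesting after recovery, two to four weeks after discharge. Dogs excluded for low free T4 are not thereby hypothyroid.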